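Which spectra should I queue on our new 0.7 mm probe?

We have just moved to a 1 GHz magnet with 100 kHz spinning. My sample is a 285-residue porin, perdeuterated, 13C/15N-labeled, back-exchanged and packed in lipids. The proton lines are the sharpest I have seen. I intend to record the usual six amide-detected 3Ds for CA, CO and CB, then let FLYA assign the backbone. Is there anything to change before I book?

Best answer: Book one more complete pair now. Choose 4D (H)COCANH and (H)(CO)CACONH if short trials show enough signal, or otherwise 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH.

With 285 residues, even sharp amides overlap, so FLYA cannot tell which carbons belong together. Your six spectra may assign only a quarter of the chain. The 4Ds tie CO to CA within one peak, while the nitrogen pair connects neighbors without carbon matching. Either may roughly double coverage, with little gain from further spectra. Evidence for those amounts is thin, so check by rerunning FLYA on subsets of your peak lists.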